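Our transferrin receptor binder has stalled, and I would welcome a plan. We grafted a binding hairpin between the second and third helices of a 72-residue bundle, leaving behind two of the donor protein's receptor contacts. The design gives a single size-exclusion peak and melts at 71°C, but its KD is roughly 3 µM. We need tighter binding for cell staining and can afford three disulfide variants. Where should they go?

Spend your first construct on joining helices two and three at the ends farthest from the hairpin, with both cysteines in the scaffold. That site looks irrelevant in such a stable protein, yet it can improve affinity over tenfold and beat sites beside the graft. Neither your melt nor your column would reveal slightly splayed helices, and pinning those rigid supports could reorient the hairpin.

Support for this is limited, so place the second pair near the graft junctions and the third between the hairpin and helix one. Each needs Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°. Leave residues that contact the receptor or shape the hairpin intact.

Meanwhile, mutate the two omitted contacts in the donor to establish a realistic target. If that mutant also binds near 3 µM, expect less improvement.

Assay the parent and every variant from 5 nM to 50 µM, then refine with individually centered twofold series and long dissociation times. After excluding disulfide-linked dimers, advance the tightest, slowest-dissociating variant, even if another melts higher.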